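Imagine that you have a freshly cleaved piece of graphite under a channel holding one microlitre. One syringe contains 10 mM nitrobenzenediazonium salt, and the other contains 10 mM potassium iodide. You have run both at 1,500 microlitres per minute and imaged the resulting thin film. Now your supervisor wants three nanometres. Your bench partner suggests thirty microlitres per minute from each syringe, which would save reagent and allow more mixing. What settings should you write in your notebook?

A surface chemist would notice the iodide at once. In generating aryl radicals it becomes iodine, and iodine traps those radicals with a rate constant near 10¹⁰ per molar per second. Where that loss dominates, radical concentration is approximately the production rate divided by k[I₂]. Fast flow allows little mixing, while slow flow lets the trap accumulate. Either can leave a monolayer, and the thickest film lies between them.

So begin by dividing volume by total flow. You were at 0.02 seconds, and your partner proposes one second. Aim first for 0.2 seconds, which means 150 microlitres per minute per syringe.

Next comes the step that matters most: bracket the peak. Try 50, 150 and 450 for equal times. If you cannot test both sides, keep your best measured flow.

Compare the films by atomic force microscopy at the same position, resolving one-nanometre steps and scratching to graphite where holes are scarce. Raman D/G won't do, because it reports bonds to the substrate and misses upper layers. Map along the channel as well. Thickness that climbs and then drops warns against going slower. Across the channel, expect less on the iodide side.

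Now hold the best flow and use the clock. Extra time delivers more radicals at unchanged composition. One layer arrives within a minute, but three nanometres may take a couple of hours. If continuous coverage were your priority, you would choose your partner's flow and run for about an hour.

To simulate this, include radical production, grafting, iodine formation and trapping, with no-slip walls and concentrations taken beside the graphite. Fit the grafting and iodine formation constants to thickness profiles, then predict a flow you withheld.

That check matters because the evidence covers one geometry and few slow flows, and the mechanism relies partly on fitting. Don't assume this reversal in chemistry without a scavenging byproduct.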